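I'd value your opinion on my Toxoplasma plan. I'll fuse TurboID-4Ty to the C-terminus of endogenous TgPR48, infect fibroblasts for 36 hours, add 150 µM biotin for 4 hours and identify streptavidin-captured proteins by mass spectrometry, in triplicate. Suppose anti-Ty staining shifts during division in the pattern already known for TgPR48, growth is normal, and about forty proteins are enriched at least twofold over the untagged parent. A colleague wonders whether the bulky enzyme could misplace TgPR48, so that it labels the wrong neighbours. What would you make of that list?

I'll take your colleague's worry first. TurboID adds about 35 kDa, which could mask a C-terminal targeting signal or obstruct a binding surface. To make the list largely wrong, though, it would have to put much of the protein in the wrong place, and anti-Ty staining reports on the very molecule doing the labelling. Your fusion is expressed from its own locus and follows the known pattern through division, which a misdirected protein would be unlikely to do. Normal growth adds some reassurance, to the extent that growth depends on TgPR48. A single contact could still be lost, but that would mainly leave a gap in the list.

Next I ask what enrichment over the untagged parent means. That comparison accounts for bead binders and naturally biotinylated proteins, such as the apicoplast acetyl-CoA carboxylase. It does not remove abundant proteins that the enzyme meets by chance. Four hours is generous for TurboID and covers a good part of a division cycle, in parasites that are not synchronised, so the list will pool neighbours from every location TgPR48 visits and probably include some bystanders. That limits what I would claim for any one hit, but it is normal for a discovery screen.

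I would treat the forty proteins as a credible set of candidate neighbours of correctly localised TgPR48, with mislocalisation an unlikely explanation. They are not yet proven binding partners. I would check that TgPR48 itself is strongly enriched, prioritise strong hits over abundant housekeeping proteins near the twofold cutoff, and test the best by endogenous tagging, colocalisation through division and co-immunoprecipitation. A cytosolic TurboID line would sharpen the ranking, but I see no reason to redesign the fusion.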